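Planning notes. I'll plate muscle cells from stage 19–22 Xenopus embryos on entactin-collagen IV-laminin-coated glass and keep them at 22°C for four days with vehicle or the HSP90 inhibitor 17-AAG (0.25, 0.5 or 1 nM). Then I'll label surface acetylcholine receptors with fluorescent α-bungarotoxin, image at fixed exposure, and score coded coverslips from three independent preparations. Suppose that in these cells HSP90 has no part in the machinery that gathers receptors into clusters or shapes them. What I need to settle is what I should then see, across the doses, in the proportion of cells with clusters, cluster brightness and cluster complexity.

I should see no dose-related change. The proportion of cells with clusters, their brightness and their complexity should all match vehicle at 0.25, 0.5 and 1 nM, within the scatter between preparations.

HSP90 does support many other proteins, so could inhibiting it reduce clusters indirectly by impairing metabolism, protein synthesis or receptor delivery? That would require losing a substantial part of the cell's chaperone capacity. Broad client loss and toxicity generally take roughly tens to hundreds of nanomolar 17-AAG or more, and my highest dose is 1 nM. HSP90 is very abundant, and these are untransformed, non-dividing cells living on their yolk, so a general decline is unlikely even over four days.

With receptor supply intact and no role for HSP90 in assembly, the matrix will induce clusters as usual. All four groups should show similarly frequent, similarly bright clusters with the same mixture of simple plaques and perforated forms.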